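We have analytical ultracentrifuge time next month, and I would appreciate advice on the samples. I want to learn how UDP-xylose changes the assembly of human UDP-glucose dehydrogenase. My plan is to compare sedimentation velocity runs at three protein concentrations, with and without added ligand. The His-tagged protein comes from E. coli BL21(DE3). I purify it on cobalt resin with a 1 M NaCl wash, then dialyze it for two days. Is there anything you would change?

Add a wash of 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2, while the protein is on the cobalt column. Without it, your control will already be largely ligand-bound. The enzyme carries UDP-4-keto-xylose out of E. coli, and neither your salt wash nor your dialysis releases it. Like UDP-xylose, it stabilizes the inactive hexamer, so you could miss much of the effect you are seeking.

Prepare around 20 column volumes and keep washing until the 260 nm peak has passed. Omit glycerol, which complexes borate and acidifies the buffer. Elute with 300 mM imidazole in 50 mM phosphate, pH 7.8, and dialyze thoroughly.

Before filling any cells, scan a portion at roughly 7 mg/mL. Boil it for a minute, cool it, spin it and scan the liquid. With 1 cm absorbances, nucleotide per subunit equals (supernatant A262/9,820) divided by [(original A280 − supernatant A280)/50,600]. Repeat the wash unless this is near zero. Then split the verified batch and add UDP-xylose to one half.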